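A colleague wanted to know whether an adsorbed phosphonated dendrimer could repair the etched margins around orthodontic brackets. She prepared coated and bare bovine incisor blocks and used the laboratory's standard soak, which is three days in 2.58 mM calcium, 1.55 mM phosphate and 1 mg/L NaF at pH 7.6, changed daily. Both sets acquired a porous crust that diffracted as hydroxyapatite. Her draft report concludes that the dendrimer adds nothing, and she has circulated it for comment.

Repeat the experiment in artificial saliva for about six days before drawing that conclusion. The standard soak is so supersaturated that it probably throws down mineral regardless of the surface. A working template can disappear under that crust, despite the fluoride and daily changes. Finding the same deposit on bare blocks is a reason to question the liquid first.

Begin by documenting the saliva's ingredients, and retain the standard soak only as a comparison. Before using more teeth, keep both liquids alone at 37 °C for 24 hours. Check for sediment and track extinction at 405 nm, especially during the first hour. An increase points to precipitation in the liquid, while a subsequent drop may reflect crystallization, so one final reading can mislead. Should the saliva precipitate, reduce its calcium, phosphate or pH and test it again. Do not assume that diluting the standard soak twofold will make it stable.

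Then run a pilot that includes bare blocks and blocks coated with the dendrimer lacking phosphonate groups. Choose a medium in which these pick up little mineral. Renew it every day and collect specimens around days three and six. The quick changes seen in a cuvette are no guide to how long a surface needs.

Judge the specimens in cross-section, where repair appears as aligned crystals joined to the underlying enamel. Her diffraction peaks identify the mineral, but a disordered crust gives those peaks as well. Follow with nanoindentation of treated, etched and sound blocks, reporting (treated − etched)/(sound − etched). Disorder in every group calls for more work on the medium, whereas a thin ordered layer confined to coated blocks calls for more time.

The basis for this schedule is one family of peptides in vitro, and the benefit of saliva may partly come from inhibitors. The dendrimer could still fail, but for now the report should call the result inconclusive.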